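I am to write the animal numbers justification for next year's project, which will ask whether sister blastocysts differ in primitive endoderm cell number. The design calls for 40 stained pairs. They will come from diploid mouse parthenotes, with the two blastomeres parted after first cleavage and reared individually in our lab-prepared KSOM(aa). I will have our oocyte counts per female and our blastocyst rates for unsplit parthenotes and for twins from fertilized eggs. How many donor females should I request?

The number of females depends on complete blastocyst pairs per oocyte, and neither rate on file tells me that. Unsplit parthenotes and fertilized twins both do well in home-made KSOM(aa), yet split parthenotes form blastocysts erratically in it. Borrowing either rate would leave me badly short of animals. Counting survivors after splitting would mislead me too, since both cells nearly always survive.

The cause is unknown, so I can't assume a fresh batch would help. The failure is established for B6C3F1 oocytes activated with strontium and latrunculin B and grown at atmospheric oxygen. I need a figure for our own conditions, so the request must include a pilot.

1. I will buy a commercial single-step human IVF medium. Global will do, as several support these embryos and none is established as best.
2. Using one activation batch, I will split within 5 hours of first cleavage, a window borrowed from fertilized embryos. I will divide the pairs between Global and our medium, keeping sisters in the same one, with intact parthenotes alongside.
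3. Each zona-free blastomere will get 75 µL in a round-bottomed 96-well plate for 72 hours at 37°C under 6% CO₂ in air, without oil or medium changes.
4. I will count pairs giving two, one or no blastocysts. If only the split embryos fail in both media, I will examine splitting and single-blastomere culture first. If the intact ones fail too, I will examine oocytes, activation and incubation.
5. I will keep our medium only if split parthenotes do as well in it as in Global.

Oocytes needed will then equal 40 divided by the product of four fractions: oocytes that activate and cleave, embryos successfully split, split pairs giving two blastocysts, and complete pairs readable after staining. Dividing by oocytes per female gives the donors. I will request the pilot animals now and set the main number from their yield.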